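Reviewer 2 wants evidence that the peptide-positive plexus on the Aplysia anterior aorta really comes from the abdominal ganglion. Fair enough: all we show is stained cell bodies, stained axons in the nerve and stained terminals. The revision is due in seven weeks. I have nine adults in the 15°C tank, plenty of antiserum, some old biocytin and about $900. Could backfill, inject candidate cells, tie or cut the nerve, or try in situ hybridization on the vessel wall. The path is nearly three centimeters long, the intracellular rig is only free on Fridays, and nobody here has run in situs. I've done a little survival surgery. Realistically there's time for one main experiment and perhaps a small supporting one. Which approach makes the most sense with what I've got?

I'd cut the nerve and look for loss of the plexus. That tests whether the terminals depend on the ganglion, whereas a backfill only shows which cells send axons into the nerve. The main risk is that severed Aplysia axons can survive for weeks, especially at 15°C. Peptide staining in a disconnected nerve can fade in about three days, but a distant plexus may take much longer, so operate now and allow a long interval.

- This week, cut the nerve in five animals and do shams in three, keeping one spare. Anesthetize with isotonic magnesium chloride and remove 2 to 3 mm of nerve to hinder regrowth. Tie the ganglion stump with fine silk, which also marks the site.

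- At two weeks, examine one cut animal. If the plexus is clearly fading, collect the rest at four weeks. Otherwise, wait until five, leaving two for staining and writing.

- Stain cut and sham vessels together, then count varicosities per area, blind, at fixed landmarks. Confirm each cut, and include tissue with a separate nerve supply as a staining control.

For the supporting experiment, stain the nerve stumps from those same animals, particularly the early one, and compare each with the matching stretch of sham nerve. Fading beyond the cut, with staining preserved on the ganglion side, supports a central source even if the terminals persist. Buildup on the ganglion side adds evidence of outward transport, but it may not appear. Also search the vessel wall for stained cell bodies, since a local source is the obvious alternative. All this should fit comfortably within $900.

If the two week plexus looks unchanged, use the spare for a biocytin backfill toward the ganglion, followed by peptide staining. Fill from as near the aorta as practical for about two days in the cold. Three centimeters is ambitious, so buy fresh tracer and trust only a positive result.

I'd skip cell injections, given the distance and Friday access, and in situs would take too long to establish while only addressing local synthesis. If the loss is partial, tell the reviewer that the ganglion contributes to the plexus, without claiming it is the sole source.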